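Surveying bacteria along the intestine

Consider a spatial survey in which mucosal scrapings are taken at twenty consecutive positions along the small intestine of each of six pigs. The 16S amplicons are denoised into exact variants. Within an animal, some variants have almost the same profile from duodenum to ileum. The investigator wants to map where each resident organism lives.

Matching profiles identify pairs worth investigating, but their ratio cannot establish what shares a cell. Two species occupying the same mucus layer may remain proportional to within sampling noise. Two copies of a gene may show a smoothly changing ratio if strains with different copy proportions occupy successive segments.

First select pairs correlated within an animal, in both reads and proportions. Assign their taxonomy and align them to each other. Next comes the deciding step: search each sequence against whole genomes from both taxa and their near relatives, accepting only alignments that span the amplicon.

Exact matches at distinct loci in one genome justify a single map for a tightly correlated pair. Close matches to different taxa, with cross-matches far worse than the roughly 1% typical of copies, require two maps. Similar variants with no shared genome should be presented both ways, since draft assemblies often lose rRNA copies.

How often these assignments err is unknown. Where pig isolates are poorly represented, treat merges as provisional and confirm important ones by sequencing isolates from the same animals.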